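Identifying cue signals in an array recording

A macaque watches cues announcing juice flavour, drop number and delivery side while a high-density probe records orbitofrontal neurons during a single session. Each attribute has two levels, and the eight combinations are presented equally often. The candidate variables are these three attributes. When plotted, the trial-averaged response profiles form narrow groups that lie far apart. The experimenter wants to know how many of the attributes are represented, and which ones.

Match response clusters to attributes using adjusted mutual information (AMI), and take the highest-scoring subset as the answer.

That reading needs caution in pooled choice experiments. There, candidates such as offer value and chosen value are correlated, and preferences shift between sessions, so real clusters can merge and the peak tends to undercount. In this experiment, the fully crossed attributes are uncorrelated, there are no sessions to pool, and the groups are well separated. The conditions for merging are absent, and the count need not be fixed by a separate regression.

1. Average each task-related response within the eight trial types.
2. Centre each response and attribute vector, and scale it to unit length. Dot products between attributes will be zero.
3. Include the mirror image of every response, since firing may rise or fall with an attribute. Each encoded attribute should then give two clusters.
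4. Apply spherical k-means across cluster counts, both odd and even, to obtain partitions U. Decide beforehand how to treat two-cluster solutions, which may reflect mirroring alone.
5. Confirm that the grouping is real by testing whether nearest-neighbour angles are smaller than in random data processed the same way.
6. For each of the seven non-empty attribute subsets, form partition V by assigning responses to the signed attribute with the greatest cosine similarity.
7. Evaluate AMI = (MI − E[MI]) / (max(H(U), H(V)) − E[MI]). Here MI is the mutual information between partitions, E[MI] is its value expected by chance, and H is entropy.
8. Inspect the grid of cluster and attribute counts, and jackknife to establish that the maximum is stable.

Report the subset at the maximum and its size, together with the best subset at each other size. The chance correction still penalises extra variables, but an attribute with its own distinct, well-populated clusters should improve agreement enough to outweigh it.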